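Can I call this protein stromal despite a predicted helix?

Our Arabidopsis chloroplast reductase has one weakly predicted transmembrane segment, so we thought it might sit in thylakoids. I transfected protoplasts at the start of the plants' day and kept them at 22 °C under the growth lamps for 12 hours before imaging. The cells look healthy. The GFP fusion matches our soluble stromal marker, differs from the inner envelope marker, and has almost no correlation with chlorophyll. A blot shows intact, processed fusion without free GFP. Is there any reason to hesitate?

You can report the fusion as stromal. The time to distrust that pattern is when protoplasts have spent the expression period in darkness. Import carries on there, but thylakoid delivery can stall, so a true thylakoid protein may accumulate in the stroma. Your cells spent those 12 hours under growth lamps during their normal day, so that explanation does not apply. You have no need to add an illumination step or change the plants' schedule.

Read the images in the ordinary way. Chlorophyll correlation near zero fits the stroma, whereas a thylakoid protein would give something around 0.7. A low value alone would leave the envelope open, but your two markers resolve that. The blot also argues against cleaved GFP being the source of the soluble signal. A weak helix prediction does not outweigh these observations.

Show the separate channels and merges, give the correlations across cells, and state the incubation conditions in your methods. As with any transient expression experiment, word the conclusion as applying to the tagged protein in protoplasts.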